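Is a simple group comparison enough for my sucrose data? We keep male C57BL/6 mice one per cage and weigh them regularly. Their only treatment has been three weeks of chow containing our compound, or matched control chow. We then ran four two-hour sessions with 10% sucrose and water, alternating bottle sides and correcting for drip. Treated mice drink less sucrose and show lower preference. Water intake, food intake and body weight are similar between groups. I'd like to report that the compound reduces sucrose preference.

Yes, the usual comparison suits this design.

The case that needs extra preparation is when mice get an unfamiliar intraperitoneal injection just before the bottles go on. Even saline can then push up water drinking, so preference drops although the animals take as much sucrose as ever. That calls for daily vehicle injections until water settles. Your compound arrives in the food and nobody is injecting these mice, so that cause is absent and practice injections would serve no purpose.

For each session, calculate 100 × sucrose / (sucrose + water) from your corrected volumes. Average the four sessions to get one value per mouse, and compare the diets with Welch's t test, or a rank-based test if the scores bunch against 100%. Plot the individual animals, give the difference with its confidence interval, and show both fluid volumes alongside it.

Provided the difference holds up, you can say that the compound lowered preference through reduced sucrose intake. Include the food and weight records, since they argue against a general loss of appetite.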